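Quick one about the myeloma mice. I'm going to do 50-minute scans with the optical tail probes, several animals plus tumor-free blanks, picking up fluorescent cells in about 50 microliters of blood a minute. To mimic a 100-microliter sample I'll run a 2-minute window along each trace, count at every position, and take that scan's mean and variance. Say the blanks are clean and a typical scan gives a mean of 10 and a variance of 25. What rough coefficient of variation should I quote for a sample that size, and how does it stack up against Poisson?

At 50 microliters per minute, a 2-minute window represents 100 microliters. A variance of 25 gives a standard deviation of 5, which is half the mean of 10. A Poisson count with that mean would have a variance of 10 and a standard deviation of about 3.2.

The main concern is that overlapping windows reuse the same cells. Each window is nevertheless a valid 2-minute count, so overlap correlates neighboring values without widening their distribution. The remaining bias comes from estimating the mean from the same finite trace. For Poisson arrivals, this lowers the variance by roughly the window length divided by the scan length, or 4 percent, giving about 9.6 instead of 10. Explaining the observation would require a 150 percent increase, so the bias is both far too small and in the wrong direction.

Overlap does limit precision, since the scan holds only 25 separate windows however many positions are counted. A single scan's variance is therefore uncertain by roughly a quarter to a third. That scatter would rarely turn 10 into 25, and it cannot explain such a value being typical across scans.

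The figure to quote is a coefficient of variation of about 50 percent for a 100-microliter sample, against about 32 percent for Poisson. That is roughly 1.6 times the Poisson spread, or 2.5 times the variance. It describes variation within a 50-minute scan, and no correction for overlap is needed at this precision.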